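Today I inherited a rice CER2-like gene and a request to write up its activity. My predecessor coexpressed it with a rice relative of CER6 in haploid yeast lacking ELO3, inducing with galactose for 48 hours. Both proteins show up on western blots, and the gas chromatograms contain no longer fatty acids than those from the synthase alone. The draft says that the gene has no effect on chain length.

I cannot keep that sentence yet. Either the induction regime or this host could hide extension, even with both proteins present. I will retest in a wild-type diploid, combining high-copy GPD constructs, selective glucose medium and 72 hours at 30°C. With standards confirming that trace 30:0 is detectable, I will look for a longer product missing from empty-vector and both single-gene controls, then repeat in another diploid. This advice rests on maize proteins, so rice may differ. Until then, the draft will list the conditions and call the ceiling provisional.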